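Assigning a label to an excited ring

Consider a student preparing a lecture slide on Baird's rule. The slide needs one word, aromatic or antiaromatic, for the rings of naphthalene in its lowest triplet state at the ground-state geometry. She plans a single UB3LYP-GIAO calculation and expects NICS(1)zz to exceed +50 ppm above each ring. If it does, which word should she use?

She should use "antiaromatic." The choice of method changes a triplet label when the ring is borderline, as anthracene's outer rings are. In the vertical triplets of these two molecules, UB3LYP gives values about 10–30 ppm more positive than full π-space CASSCF, which matters near zero. Here the molecule is naphthalene and the value lies far above that range. UB3LYP, UHF and CASSCF all call its rings antiaromatic, so the word is the same whichever gives the best magnitude. She can run the single calculation and label both rings as planned.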